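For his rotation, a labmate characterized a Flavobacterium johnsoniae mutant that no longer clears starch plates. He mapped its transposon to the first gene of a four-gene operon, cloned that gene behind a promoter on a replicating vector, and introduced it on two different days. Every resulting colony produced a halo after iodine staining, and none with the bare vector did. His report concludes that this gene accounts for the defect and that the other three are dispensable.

Both conclusions assume that the other three genes are off in the halo-forming colonies, and he has not measured that. His construct could have recombined with the chromosomal copy downstream of the transposon, giving the rest of the operon a promoter. Those genes could then account for none, some or all of the clearing. The bare vector has no matching DNA with which to do this, and a second day's colonies could simply repeat the event. This route is inferred from little evidence, so he should look for it directly.

The priority is RT-qPCR for the three genes in the cells scored for halos, with wild type, mutant and bare vector for comparison. Alongside it, he should pair a vector primer with a chromosomal primer to find integration, and use two chromosomal primers beyond the insert's limits to find repair.

Halos without downstream transcripts would justify his reading. If transcription has resumed, he should report that the operon is involved, then test the mutant with only the last three genes supplied, confirming that they are expressed.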